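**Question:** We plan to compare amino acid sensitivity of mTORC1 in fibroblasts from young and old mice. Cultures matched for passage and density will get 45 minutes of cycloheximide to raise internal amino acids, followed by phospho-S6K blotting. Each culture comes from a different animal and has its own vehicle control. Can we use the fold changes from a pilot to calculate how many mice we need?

**Best answer:** Most people would ask whether your replicates are independent, but one animal per culture takes care of that.

I am more concerned that your effect size comes from disabling something that feeds the readout in several ways. All those contributions end up under the name of the one you intended. Amyloid researchers meet this when an inhibitor of one route to protein clusters also neutralises clusters made by another, so that the first route is credited with both.

Stopping translation both spares amino acids and cuts off the supply of short-lived mTORC1 inhibitors. Your pilot could overstate the nutrient response, and an age difference in protein turnover could look like a difference in sensing. More mice would only make that mixture more precise.

The protein to watch is NPRL2, in the inhibitory GATOR1 complex. In cycloheximide-treated human cells, its tagged, overexpressed form has a half-life of roughly 15 minutes. Whether native mouse NPRL2 falls that fast, or drives activation, needs testing.

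Base your calculation on a pilot with 50 minutes of amino acid starvation and 10 minutes of direct add-back, at constant serum and glucose. If the block is essential, first follow NPRL2 over 30 minutes in both age groups, using an antibody validated against depleted cells.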